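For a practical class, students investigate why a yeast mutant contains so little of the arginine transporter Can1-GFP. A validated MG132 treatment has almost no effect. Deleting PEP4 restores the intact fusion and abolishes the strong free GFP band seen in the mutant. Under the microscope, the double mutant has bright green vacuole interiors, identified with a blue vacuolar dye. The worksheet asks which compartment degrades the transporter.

**1. Rescue by PEP4 deletion is usually taken to mean vacuolar degradation. What is the weakness?**

Abundance does not reveal location. A soluble protein can recover in the cytoplasm, possibly through altered nutrient signaling, though that explanation is unconfirmed.

**2. Does that weakness affect this case?**

It does not, because the rescued transporter visibly accumulates inside vacuoles.

**3. How should students answer?**

They should name the vacuole, citing the restored fusion, its luminal location and the release of protease-resistant GFP only when Pep4 is present.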